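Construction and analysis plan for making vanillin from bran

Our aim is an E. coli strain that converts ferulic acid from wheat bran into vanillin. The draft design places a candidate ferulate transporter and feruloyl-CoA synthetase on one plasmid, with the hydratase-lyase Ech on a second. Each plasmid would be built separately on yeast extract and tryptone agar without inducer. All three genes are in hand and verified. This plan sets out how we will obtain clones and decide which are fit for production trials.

The main change to the draft is that Ech will also go on the first plasmid. Built alone, the transporter and synthetase could be harmful even without induction. Promoters allow some expression, rich medium may supply related acids, and a thioester with no outlet could gradually capture the cell's limited CoA. Selection would then favor broken plasmids.

1. We will list every construct, including temporary intermediates, and flag any that combines import and activation with no way to recover CoA. Yeast extract will count as a possible substrate source. The draft's first plasmid is flagged because Ech is absent while it is being cloned.
2. We will use Ech as the consumer. It is the next pathway enzyme and needs only water to turn feruloyl-CoA into vanillin and acetyl-CoA, which the host readily recycles. Weak activity may be sufficient because only traces of thioester should form.
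3. We will insert its gene before or during the reaction that unites the transporter and synthetase. This may matter more to success than the extra length or fragment. The copy on the second plasmid can stay.
4. We will record the fraction of sequenced clones that are intact. If a version without Ech fails repeatedly, we will drop it instead of expanding the screen. Tighter repression and defined medium are untested fallbacks.
5. We will accept clones only after confirming both activation and uptake, since losing either could also let a cell survive. We will assay feruloyl-CoA formation in extracts, allowing for its consumption by Ech. We will also compare growth with a transporter-free control across ferulate concentrations, with and without inducer. Greater sensitivity would support uptake, and sensitivity without inducer would indicate leak.

This reasoning comes from qualitative experience with benzoate, without direct CoA measurements, and is untested for ferulate. To probe it, we will plate the Ech-free assembly on both defined and rich media and compare recovery.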